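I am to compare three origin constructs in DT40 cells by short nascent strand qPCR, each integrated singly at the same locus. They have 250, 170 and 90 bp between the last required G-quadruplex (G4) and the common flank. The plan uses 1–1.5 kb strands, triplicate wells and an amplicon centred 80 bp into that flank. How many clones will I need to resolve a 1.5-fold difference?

Chromosomal context is the obvious worry, but the common locus takes care of it.

What bothers me is that my sampling point changes along with the thing I am comparing. If the quantity varies over space, each group gets its own bias, and replication only makes that bias more convincing. Blood-separation strips have this problem: their plasma zone looks even, yet for unknown reasons a piece cut beside the red cells yields much more protein.

My cuts would fall 330, 250 and 170 bp from the G4. The shortest construct would be read highest on the peak, and I could credit it with strength it doesn't have.

Long strands won't protect me. Signal can change about twofold within 200 bp, which exceeds the difference I want to resolve. That figure is too thinly supported to use as a correction, so primers come before clone numbers. I'll centre amplicons 80, 160 and 240 bp into the flank, respectively, putting all three at 330 bp, within about 20 bp. I'll calibrate each pair on its line's genomic DNA and normalise to a strong endogenous origin, allowing for copy number. Then I'll pilot at least two independent clones per construct, and size the experiment from the scatter at matched distance.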